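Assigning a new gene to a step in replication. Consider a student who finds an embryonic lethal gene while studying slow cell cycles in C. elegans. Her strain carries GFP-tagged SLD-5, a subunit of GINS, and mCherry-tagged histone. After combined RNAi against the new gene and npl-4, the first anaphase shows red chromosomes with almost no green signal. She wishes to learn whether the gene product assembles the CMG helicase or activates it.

Such images arise because NPL-4 is required to remove CMG after replication. Without it, helicases that have finished their work remain on chromatin into mitosis. The signal thus reflects everything that happened since initiation, and blocking either assembly or activation can erase it. How often activators are misclassified this way is unknown.

The two possibilities separate just after meiosis II. Replication begins on condensed chromosomes, and unwinding drives their expansion. When initiation fails, they stay compact, concentrating any bound protein above the nuclear background.

The student should therefore deplete her gene alone and image the female pronucleus from the end of meiosis through decondensation. She records how long this takes and divides chromosomal SLD-5 intensity by nucleoplasmic intensity. Untreated embryos supply normal timing. Embryos given cdc-45 RNAi illustrate failed assembly, with prolonged condensation and no GINS enrichment. Embryos deleted for mcm-10 illustrate delayed activation, with prolonged condensation and persistent GINS.

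A match to the first pattern supports an assembly role, provided licensing and nuclear GINS are unaffected. A match to the second suggests an activation role and calls for confirmation that CDC-45 is present.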